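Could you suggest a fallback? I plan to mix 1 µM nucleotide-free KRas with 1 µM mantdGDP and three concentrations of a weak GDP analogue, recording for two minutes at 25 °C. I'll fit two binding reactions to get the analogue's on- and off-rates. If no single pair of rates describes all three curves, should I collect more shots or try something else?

Look first at what your scheme takes for granted, which is that the starting material is all of one kind. When such an assumption is wrong, the adjustable numbers shift to compensate. Wastewater analysts meet this when they represent each viral lineage by one mutation pattern: unlisted variation gets assigned to related lineages, however deeply they sequence.

In your fit, protein that is slow to accept probe would be assigned to the analogue. That should exaggerate its on-rate, and understate its off-rate if the protein's delay outlasts replacement.

KRas can produce a slow phase by itself, probably because 20–30% must first convert from a non-binding state. So spend your next shots on protein and probe alone, at 1 µM each, for the full two minutes. Fit one-step binding numerically. If a slow rise remains unexplained, add reversible conversion, try 75% competent protein as an adjustable starting value, and fit all four curves with shared constants.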